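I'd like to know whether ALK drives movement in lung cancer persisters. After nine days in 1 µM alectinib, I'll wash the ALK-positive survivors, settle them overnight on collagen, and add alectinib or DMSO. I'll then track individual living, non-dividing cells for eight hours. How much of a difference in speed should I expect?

Most people would worry about growth or death masquerading as a change in migration, but following single live, non-dividing cells takes care of that. I'm more interested in the fact that both arms have a history of the treatment meant to distinguish them. When a control already contains an input, giving more can do very little, however important that input is.

Biochemists meet this with a truncated DNA-unwinding enzyme that works without added ATP after a night of dialysis. It needs the fuel, but has probably brought some through the preparation.

Your DMSO cells may likewise bring alectinib with them. That explanation is unproven, but ALK phosphorylation does remain low a day after washing in persisters made this way. I'd expect little difference in speed, because you would probably be filming two inhibited populations, and you could wrongly dismiss ALK as irrelevant to movement.

Taking the drug out of the medium doesn't establish that its target is back on. Run your wash and collagen replating, then blot phosphorylated and total ALK on days 0, 1, 3, 7 and 15. Score each ratio on a scale from persisters kept on drug, at zero, to parental cells, at one. Film at the first time it approaches one, checking that the cells are still tolerant, since that state reverses. Lyse matched DMSO wells as filming starts and ends to verify that ALK is active during the assay.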